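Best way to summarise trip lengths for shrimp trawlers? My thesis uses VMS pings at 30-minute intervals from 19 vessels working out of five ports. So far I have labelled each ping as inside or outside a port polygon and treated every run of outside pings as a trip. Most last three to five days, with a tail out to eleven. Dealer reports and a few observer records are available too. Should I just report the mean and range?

Look at that tail first, especially trips containing silences over four hours. An eleven-day trip could be two trips with an unrecorded unloading between them. Even under compulsory dockside reporting, around an eighth of trips can have no port ping at one end. Merely flagging those leaves their lengths unknown.

For every silence, add the last ping's distance from port to the next ping's, divide by cruising speed, and deduct that from the time elapsed. When the remainder allows a stop, and the boat was approaching beforehand and leaving afterwards, insert a port call. Fit the cutoffs port by port using trips you know.

Next, match dealer reports on vessel, dates and fishing area. If the listed port would require an impossible speed, use the one nearest the last ping.

End the first trip at its last ping plus travel time to the dock, and work backwards likewise for the next departure. Extend your other trips to the dock too, and drop fragments of about four pings or fewer.

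The gain over polygons alone hasn't been measured directly, so compare both versions with your observer records.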